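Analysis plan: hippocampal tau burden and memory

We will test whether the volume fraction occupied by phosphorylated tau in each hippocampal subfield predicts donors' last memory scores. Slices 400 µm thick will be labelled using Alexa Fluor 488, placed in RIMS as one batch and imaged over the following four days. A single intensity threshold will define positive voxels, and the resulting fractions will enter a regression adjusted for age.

The fixed threshold will be applied to a xanthene dye immersed in iohexol, the ingredient of RIMS that dims such dyes. Weak deposits could be classed as negative, understating burden before any regression is fitted.

A pilot will therefore compare RIMS with OPTIClear, which contains less iohexol and so reduces, without abolishing, this loss. Its composition is 32% iohexol, 25% 2,2′-thiodiethanol and 20% N-methylglucamine (w/v, aqueous), titrated to pH 7–8 with hydrochloric acid.

Surplus stained slices will be scanned in buffer, equilibrated in their assigned medium for a minimum of six hours at 37 °C, and rescanned in it immediately and on day four. Acquisition settings will remain constant. We will calculate signal over background for faint deposits at the surface and at the deepest analysed plane.

The deep, day-four value will be the deciding measure. These media initially look similar in human brain, and OPTIClear's apparent advantage after three days has yet to be put into numbers.

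All donors will be processed in OPTIClear if it raises that value. Otherwise, RIMS will be retained.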